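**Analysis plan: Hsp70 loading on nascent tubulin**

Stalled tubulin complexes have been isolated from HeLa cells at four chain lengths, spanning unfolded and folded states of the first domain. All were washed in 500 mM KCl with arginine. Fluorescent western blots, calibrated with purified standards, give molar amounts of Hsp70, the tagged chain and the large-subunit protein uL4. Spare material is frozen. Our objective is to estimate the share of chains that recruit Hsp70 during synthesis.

We will assign Hsp70 to a partner before interpreting its ratio to uL4. Washing may create ribosomal binding sites by dislodging the 40S, and a blot counts Hsp70 wherever it sits.

1. We will blot for small-subunit proteins and eIF6, which marks free 60S.
2. We will compare Hsp70 with eIF6 across lengths.
3. We will submit spare material for crosslinking mass spectrometry, requiring detectable tubulin links as a control.

Subunit loss, unchanging occupancy and solely ribosomal contacts will be classed as probable background, leaving cellular recruitment unresolved. Length dependence with direct tubulin contacts will support engagement.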